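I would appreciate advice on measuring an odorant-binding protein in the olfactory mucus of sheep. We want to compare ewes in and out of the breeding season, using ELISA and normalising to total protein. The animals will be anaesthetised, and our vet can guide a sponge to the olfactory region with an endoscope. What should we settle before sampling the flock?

Test the sponge against a head-down saline lavage. In younger humans with normal smell, lavage gives around tenfold more of the gland protein LCN15 per unit protein than a precisely placed sponge. Nobody can assume that for your protein in sheep, so check it.

In three or four ewes, have your vet lavage one side with the airway protected, then sponge the other for 10 minutes. Dilute samples into the standard curve and compare target per unit protein. If either method wins several-fold in most ewes, adopt it. Otherwise, use the easier one throughout.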